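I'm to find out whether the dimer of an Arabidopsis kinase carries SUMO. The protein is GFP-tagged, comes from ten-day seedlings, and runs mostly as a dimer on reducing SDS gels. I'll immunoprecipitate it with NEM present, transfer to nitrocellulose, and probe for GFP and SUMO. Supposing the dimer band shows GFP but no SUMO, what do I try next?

I'd be asking an antibody to find one patch on something that is still assembled. Binding only counts exposed sites, so whatever a neighbour covers gets scored as missing. Cytometrists meet this with the receptor Siglec-1, which grips sugars on its own cell. One antibody undercounts it until the sugars are removed, while another barely notices.

My cover would be whatever structure survives SDS. The error would run towards too little SUMO, and I might call a modified dimer unmodified. Good GFP staining would only vouch for the tag. Certain fly and mammalian kinases behave this way, though for a plant protein it's just a suspicion.

So, since an SDS-resistant dimer can hide SUMO even on a blot, I'll take mine apart before growing more seedlings. I'll split the washed beads, prepare one portion as usual, and hold the others in reducing 2× SDS loading buffer at 95°C, guessing at 5, 15, 30 and 60 minutes. I want the mildest treatment that turns nearly all the dimer into monomer. Then I'll probe beside the reference, looking for new SUMO signal on a GFP-positive band 15–20 kDa above the monomer.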